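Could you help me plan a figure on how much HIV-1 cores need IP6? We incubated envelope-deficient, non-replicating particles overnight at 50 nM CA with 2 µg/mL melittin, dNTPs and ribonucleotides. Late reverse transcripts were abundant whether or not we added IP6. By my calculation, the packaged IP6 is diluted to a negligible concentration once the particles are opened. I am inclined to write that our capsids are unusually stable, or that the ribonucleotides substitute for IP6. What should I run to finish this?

The most useful experiment is to repeat the comparison at higher melittin doses. At 50 nM CA, less than roughly 2.5 µg/mL can permit DNA synthesis while hiding much of the IP6 requirement. The proposed reason is that incompletely removed membrane keeps the core stable, which your dilution calculation cannot account for. This rests on thin evidence, with no direct demonstration of the membrane, so test it on your own stock.

First, check that the late signal disappears when dNTPs are omitted. Signal that remains may be carried-over plasmid.

Second, prepare a common mix giving 50 nM CA, 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 5–8 µM of each dNTP and 1.65 mM total ribonucleotides with equimolar magnesium. Ribonucleotides at this level do not remove the need for IP6.

Third, split the mix and add 40 µM IP6 to one half. Run both halves at 1, 2.5, 5, 10 and 20 µg/mL melittin for 16 hours at 37°C, alongside tubes lacking melittin or dNTPs.

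Fourth, quantify early and late products, and calculate R = late copies with IP6 / late copies without IP6 at each dose. If the unsupplemented signal is indistinguishable from the no-dNTP tube, R is only a minimum.

Fifth, look at which half changes. If extra melittin selectively lowers late DNA without IP6, your original condition probably disrupted the membrane too little. If both halves fall together, that alone does not support this explanation.

Finally, make the figure at a dose where R is high and has levelled off while synthesis with IP6 remains robust. A sensible first candidate is 10 µg/mL, although your melittin lot and any contaminating lipid may shift it. Consider unusually stable capsids only if dNTP-dependent late DNA continues to form without IP6 as the dose rises.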